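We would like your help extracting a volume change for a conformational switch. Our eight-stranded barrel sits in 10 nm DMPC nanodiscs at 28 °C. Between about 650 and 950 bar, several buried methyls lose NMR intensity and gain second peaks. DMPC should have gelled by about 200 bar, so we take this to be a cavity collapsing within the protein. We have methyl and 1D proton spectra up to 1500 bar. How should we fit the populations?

Lipids that share a nanodisc with a protein can gel far later than pure lipids, by some 600–650 bar, as if their melting point were 10 °C lower. Your expected midpoint is therefore 60 × (28 − 25) + 600–650 bar, or about 800 bar, right where your peaks appear. Gelation itself can give buried methyls a second, slowly exchanging peak.

Before fitting, plot acyl-chain intensity from your proton spectra and overlay the new peaks' populations. This check matters because the offset comes from a single system. Confirm any sigmoidal lipid inflection by repeating at 32 °C, using 100 bar increments and 15-minute waits. It should move up by roughly 250 bar. Then try a low-melting unsaturated analog, which should remove it.

If your switch follows the inflection and vanishes with it, a fitted volume includes lipid ordering and cannot be reported as a cavity volume. Describe a change coupled to outer-lipid gelation, noting that simulations keep the nearest two shells largely disordered. If the switch persists in fluid discs, fit those populations instead.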